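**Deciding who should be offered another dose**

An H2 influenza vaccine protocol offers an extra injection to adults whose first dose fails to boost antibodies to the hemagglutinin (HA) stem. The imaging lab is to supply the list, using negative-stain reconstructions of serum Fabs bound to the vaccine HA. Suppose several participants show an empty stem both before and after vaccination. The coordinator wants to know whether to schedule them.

**Problem:** An empty H2 stem does not establish a failed boost. In H2-vaccinated adults, Fabs can become visible at a site on the previously encountered H1 subtype without showing there on H2. Although the support is just one donor's response to one epitope, a miss would put someone on the wrong list.

**Possible causes:** Recalled Fabs might grip H2 too weakly to survive purification, or they might simply be near the detection limit. Adding H1 helps either way.

**Fix:**

1. Map both blood draws on H2 and H1 separately, incubating 500 μg of papain-digested IgG with 10 μg of HA for 16–20 hours at room temperature.
2. Purify by size exclusion, stain, classify the particles, and compare draws within each antigen.
3. Where stem Fabs newly appear only on H1, test the paired sera in a quantitative competition assay on H1, since appearance alone does not prove boosting.

Remove participants with a measured rise from the list. Send the remaining names to the coordinator as "stem boost undetected", and do not label them vaccine failures.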